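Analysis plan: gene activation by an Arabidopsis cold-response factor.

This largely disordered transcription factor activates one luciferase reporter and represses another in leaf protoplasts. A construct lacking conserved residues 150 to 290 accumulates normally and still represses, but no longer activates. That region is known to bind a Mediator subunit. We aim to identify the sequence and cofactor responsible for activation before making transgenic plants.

The existing construct will be described only as inactive for activation. A deletion this large may disable an adjacent element or mislocalize the factor, even with accumulation and repression preserved. Assignment will rest chiefly on steps 1, 2 and 5.

1. We will truncate one isoform progressively from each end to find the smallest activating fragment, keeping DNA binding and nuclear targeting available in every construct. Activation without residues 150 to 290 will show that they are not essential.

2. In the full protein, we will make consecutive 20-residue deletions from 110 to 329, covering both flanks without gaps. Windows that lose activity will be subdivided.

3. Retained activity will be (mutant − empty vector)/(wild type − empty vector), using signals from the same experiment. Replicate variation will separate partial activity from none. A common tag will let us compare fragment levels before comparing potency.

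4. An inactivating window within the conserved region will support that region. If only a flanking window inactivates, and a fragment containing that flank works alone, we will assign activation to the flank. If no window inactivates, further fragments will test redundancy, spacing and folding.

5. Each required window will be refilled with scrambled and unrelated sequences of the original length. Preserved activity will indicate a probable spacer, while loss will indicate that sequence probably matters. Both reporters will be tested, since a linker may supply length for activation and specific residues for repression.

6. We will then compare cofactor binding sites with the map, test several small mutations affecting different contacts, and check binding in protoplasts. Activation despite lost binding will count against a candidate without identifying an alternative.

We will accept the map once the required segment lies inside the smallest active fragment and replacements have been tested. Fragments will also be checked for activity in cells where the full protein has none.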